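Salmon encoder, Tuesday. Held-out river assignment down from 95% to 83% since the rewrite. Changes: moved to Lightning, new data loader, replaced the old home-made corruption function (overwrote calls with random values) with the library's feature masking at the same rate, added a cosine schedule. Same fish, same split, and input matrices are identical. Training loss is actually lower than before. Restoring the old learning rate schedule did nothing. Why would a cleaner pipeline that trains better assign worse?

My best bet is the corruption swap, because masking is a poor substitute for unflagged allele changes. Random overwriting planted plausible wrong calls, so the encoder couldn't trust any single SNP and had to pool evidence across many. Masking leaves the surviving calls reliable, which may make it easier to match two views by a fish's individual fingerprint without learning river structure. That fits the lower loss, which probably just means I made the task easier.

The first test is to put the old function into the new pipeline, change nothing else, and run three seeds. If the loss rises and assignment returns to about 95%, I'll keep it. While that runs, I'll inspect one augmented batch from each pipeline, since identical input matrices say nothing about what reaches the encoder.

The other things to check, in order, are these:

- The mask may behave differently than I assume. With 0/1/2 coding, filling with zero turns hidden calls into homozygotes, which calls for a separate missing indicator. Masks also need drawing afresh for each fish and view, whereas some functions mask the same columns across a batch.
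- The loader may have changed the negatives. Smaller batches lower contrastive loss by themselves, and unshuffled batches from one river make the model separate neighbours. I'll match the old batch size per device and check shuffling and the alignment of fish IDs with labels.
- Lightning may have changed the export. I need the intended checkpoint, eval mode, corruption off and the same embedding layer as before. Passing the old weights through the new evaluation tests most of this without retraining, and should give 95%.

Heavier masking is unlikely to close the gap, so if I keep library masking, it will be a supplement applied after the allele changes. I can also try flipping single alleles (0 or 2 becomes 1, and 1 becomes 0 or 2 equally) at a rate drawn uniformly between 0 and 0.99 for each view, since the rate needn't be biologically realistic. I'll choose on validation assignment and leave the test fish alone. If nothing restores the score, I'll feed both pipelines the same starting weights and augmented batch, then find where embeddings, loss or the first update diverge.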